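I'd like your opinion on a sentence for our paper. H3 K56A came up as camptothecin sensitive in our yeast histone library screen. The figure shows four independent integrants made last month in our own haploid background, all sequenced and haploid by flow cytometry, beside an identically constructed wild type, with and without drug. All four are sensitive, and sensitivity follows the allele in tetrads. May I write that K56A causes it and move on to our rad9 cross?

Comparing mutant with wild type and crediting the substitution can mislead when the mutant comes straight from a library, since that stock may have diploidized or gained other mutations while still mating normally. Your figure, however, uses independent, freshly built haploids with a matched control, and the sensitivity segregates with the allele. Nothing needs rebuilding. Write that K56A causes camptothecin sensitivity in this background. Then cross one of those integrants to the rad9 strain, dissect as usual, and compare single and double mutants on the same plates.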